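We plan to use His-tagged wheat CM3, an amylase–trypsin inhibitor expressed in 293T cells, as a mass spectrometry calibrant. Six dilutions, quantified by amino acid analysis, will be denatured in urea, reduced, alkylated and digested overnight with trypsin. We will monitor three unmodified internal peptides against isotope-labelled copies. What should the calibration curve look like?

**Best answer:** Expect a straight line within the instrument's working range. You are letting a protein made in another organism stand in for the natural one, and such substitutes can keep the sequence while lacking the function. That spoils any measurement that depends on the protein doing its job. Indeed, CM3 from human cells can fail to inhibit both amylase and trypsin, as can CM3, CM1 and 0.19 from Pichia, for unsettled reasons. Anyone needing its activity should start with α-glucosidase.

Your material may well lack both namesake activities, but you will unfold it and count its fragments. Active and inactive molecules supply the same unmodified peptides. Run the digest as planned, plot the light-to-heavy peak area ratio against the amount of CM3, and fit the line as usual.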